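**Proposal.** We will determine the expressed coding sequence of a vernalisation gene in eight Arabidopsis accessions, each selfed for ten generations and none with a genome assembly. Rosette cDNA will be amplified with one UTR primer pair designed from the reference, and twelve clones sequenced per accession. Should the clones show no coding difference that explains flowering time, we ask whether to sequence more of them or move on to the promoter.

**Review.** Heterozygosity is the customary objection, but ten generations of selfing make it unlikely. My concern is that every observation passes through one selective step. Such steps recover some sequences better than others, and further sampling only describes the skewed product more precisely. In bacteria of extreme GC content, assemblies begun from short reads can omit whole gene clusters despite deep coverage, possibly through library bias or collapsed repeats.

Here the selective step is the PCR. A poorly amplified transcript would look rare or absent, and the applicants could abandon the coding sequence with the relevant variant unseen.

I would do neither follow-up yet. Even an inbred plant can splice duplicated first exons onto shared downstream exons, and if their 5′ UTRs differ, the primer can decide the majority clone. From the outset, amplify all eight accessions with two non-overlapping forward primers, one near the start codon and one farther upstream, each separately with the common reverse primer. Clone all product sizes and tally about twelve clones per reaction. Where tallies disagree or an alternative recurs, sequence the genomic locus, including the upstream region, and assign each transcript to a copy before choosing a sequence.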